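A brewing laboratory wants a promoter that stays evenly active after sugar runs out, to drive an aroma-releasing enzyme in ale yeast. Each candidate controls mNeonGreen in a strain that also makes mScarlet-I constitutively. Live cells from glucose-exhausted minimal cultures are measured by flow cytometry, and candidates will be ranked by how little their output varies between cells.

Each signal is proportional to protein amount times 1 / (1 + 10^(pKa − pH)). Reported yeast pKa values are about 5.4 for mNeonGreen and 4.0 for mScarlet-I, so the pH terms don't cancel: at pH 5, green/red falls roughly threefold. Because glucose exhaustion acidifies only some cells, an even promoter can appear split.

It follows that both readout and denominator must tolerate acid. Drive mScarlet-I with each candidate and divide red height by forward-scatter height in unbudded singlets. Ale strains may differ, so confirm that an equally exhausted constitutive red control gives one normalized peak.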